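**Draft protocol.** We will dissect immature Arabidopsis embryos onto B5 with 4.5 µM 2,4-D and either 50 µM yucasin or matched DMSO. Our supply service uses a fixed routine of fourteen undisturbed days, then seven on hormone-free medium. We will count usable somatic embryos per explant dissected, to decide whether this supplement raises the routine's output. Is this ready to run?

**Comments.** Fresh tissue meets an inhibitor immediately, so injury could be confused with specific action. Similarly, concentrated pyridine exaggerates measurements of heme reduction by yeast, probably by damaging the cells. Direct plating on yucasin can kill every explant, for unknown reasons, so a test of auxin requirement needs one day without it and confirmed survival.

Death misleads, however, only when missing embryos are attributed to a mechanism. You are asking about output under a fixed routine. Dead explants and living, barren ones both supply nothing, and either would rightly count against the supplement. A delayed start would test a routine you don't use. Go ahead as drafted.

1. Plate both groups at dissection.
2. Transfer to half-strength MS with 1% sucrose on day 14.
3. On day 21, divide usable embryos by all explants plated, and adopt the supplement only if output rises.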